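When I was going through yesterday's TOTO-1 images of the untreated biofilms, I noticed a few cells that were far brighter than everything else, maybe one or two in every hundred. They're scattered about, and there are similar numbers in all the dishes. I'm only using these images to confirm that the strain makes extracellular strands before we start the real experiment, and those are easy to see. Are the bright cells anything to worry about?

No, they're almost certainly dead or membrane-damaged cells, and one or two per hundred is normal in an untreated biofilm. TOTO-1 is excluded by intact membranes, but once inside a leaky cell it stains the whole compact chromosome, which easily outshines a thin strand. An even scatter across all the dishes fits ordinary turnover.

You've confirmed that the strain makes strands, so go ahead. Set your exposure on the strands, and if you later quantify extracellular DNA, mask out the bright cells using the same rule in every group. Keep yesterday's images as a baseline in case your treatment increases their number.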